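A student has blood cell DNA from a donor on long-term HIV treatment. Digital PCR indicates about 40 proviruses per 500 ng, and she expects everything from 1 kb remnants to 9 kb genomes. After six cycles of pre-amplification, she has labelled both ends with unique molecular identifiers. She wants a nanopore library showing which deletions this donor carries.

**How should she amplify?**
She should use four long-range rounds of ten cycles, cleaning with 1.0× beads after each and seeding the next fresh mix with one third of the eluate.

**Won't remnants swamp everything, given that (1.9/1.5)^40 is roughly 10,000?**
That calculation treats guessed gains as constants. Cleanup and replenishment probably keep long templates copying, so she can expect sufficient DNA across the size range.

**What would justify size fractionation?**
She would need to see long products actually missing, judged against limiting-dilution PCR. Their presence, however, does not establish unbiased proportions.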